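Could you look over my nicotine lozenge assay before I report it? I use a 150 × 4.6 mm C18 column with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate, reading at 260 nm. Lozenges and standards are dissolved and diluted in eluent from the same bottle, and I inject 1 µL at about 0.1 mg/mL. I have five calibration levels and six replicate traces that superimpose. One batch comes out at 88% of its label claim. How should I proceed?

Nicotine in an acidic eluent owes most of its retention on C18 to the hexafluorophosphate counterion. When that salt is dilute, even 1 µL of a methanolic sample can give distorted peaks that change between runs. Your solutions, however, are made in the eluent, so the injected plug brings neither strong solvent nor a gap in the salt supply. Your matching traces agree with that. Keep the method and quantify as usual.

1. Fit peak area against concentration for the five standards, and check the residuals for curvature.
2. Confirm that replicate precision and tailing meet your normal suitability limits.
3. Calculate each concentration as (area − intercept)/slope, making sure it lies within the calibrated range.
4. Multiply by the preparation volume and dilution factor to get milligrams per lozenge, expressed as nicotine base.
5. Review the weighings, standard purity and extraction recovery, as you would for any low result.

If those checks pass, report 88% and handle the batch under your normal specification procedure. There is no reason to add salt or shrink the injection.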